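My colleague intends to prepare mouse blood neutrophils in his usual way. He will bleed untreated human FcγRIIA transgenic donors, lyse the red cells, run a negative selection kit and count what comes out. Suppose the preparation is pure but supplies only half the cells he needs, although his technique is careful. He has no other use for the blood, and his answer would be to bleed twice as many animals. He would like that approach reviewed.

Check for platelet-bound neutrophils, and if they are common, try depleting the donors' platelets before doubling the number of mice. In this strain, depletion can yield two to three times as many neutrophils per mL. Support for that figure is thin, and the reason is unsettled. The kit may remove neutrophils along with their attached platelets, or the treatment may bring more neutrophils into the circulation. A pure final tube says nothing about how many cells were left behind.

I would ask him to proceed in this order.

1. Set aside blood from one routine isolation. Count the Ly6G-positive cells and their CD41-positive share in that sample and in the product.
2. Divide total neutrophils recovered by total neutrophils loaded. If recovery is poor but few starting neutrophils carry CD41, work on the kit and handling. If many carry it and cells remain short, go on to a pilot. Where the assay permits, he could first try EDTA or P-selectin blockade on a split sample, which is cheaper but unproven.
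3. Give pilot donors about 2 µg/g of anti-GPIbα antibody intravenously, several hours to a day before bleeding. This is a starting point from general practice, as the best regimen is unknown. Give other donors an isotype control.
4. Monitor the animals. Depletion adds a bleeding risk, and mice expressing human FcγRIIA need watching for shock or thrombosis.
5. Use CD41 to confirm that platelets have fallen by more than 90%.
6. Process both groups identically, then compare yield per mL, neutrophil activation and his own assay. Downstream assays appear unaffected, but that cannot be assumed for every readout. Record each donor separately, since yields may vary more.

He should adopt the extra procedure if it raises yield and leaves both activation and his assay unchanged.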